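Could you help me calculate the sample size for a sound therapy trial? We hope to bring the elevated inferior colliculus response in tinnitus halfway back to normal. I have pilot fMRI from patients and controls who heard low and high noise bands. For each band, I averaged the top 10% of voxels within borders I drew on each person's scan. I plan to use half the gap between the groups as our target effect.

First check whether that gap survives a different border. Hand-drawn borders can raise patients' values more than controls', so your target might vanish with a template.

Remeasure everyone using blinded drawings and a common atlas mask, keeping voxel selection unchanged. Then repeat both with one top-10% set chosen by an F-test across bands. Compare each person's drawn-minus-atlas difference between groups.

Evidence for this sensitivity is limited, and neither border is known to be correct. If the gap's direction and approximate size hold, proceed. Otherwise, treat the target as method-dependent and reconsider that endpoint before recruiting.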